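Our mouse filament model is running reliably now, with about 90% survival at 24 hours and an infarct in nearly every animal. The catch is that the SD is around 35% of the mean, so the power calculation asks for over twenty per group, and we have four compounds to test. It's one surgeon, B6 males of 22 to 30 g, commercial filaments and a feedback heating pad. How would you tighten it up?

An SD of 35% is ordinary for this model, but 25 to 30% may be reachable. I'd first narrow the weights to about 23 to 26 g at one age, with a matched filament diameter and a fixed, short coating (about 1.5 mm) to spare the posterior circulation.

Closing the common carotid can add hippocampal and thalamic infarcts in many B6 mice, roughly doubling their lesions. If you close it, try leaving it open and temporarily tying the pterygopalatine artery to limit collateral flow. The benefit varies between labs, so check posterior sections and SD in a pilot.

Next, use Doppler with preset criteria, such as at least an 80% drop and recovery to 70% of baseline. Standardise occlusion and anaesthesia times, keep mice warm through recovery, and correct volumes for oedema. Plot your existing volumes against weight and filament batch to see what matters.

Test all four compounds, randomised and blinded, against one shared vehicle group twice the size of each arm. If numbers remain prohibitive, screen in distal MCAO, which is usually tighter, and confirm hits with the filament.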